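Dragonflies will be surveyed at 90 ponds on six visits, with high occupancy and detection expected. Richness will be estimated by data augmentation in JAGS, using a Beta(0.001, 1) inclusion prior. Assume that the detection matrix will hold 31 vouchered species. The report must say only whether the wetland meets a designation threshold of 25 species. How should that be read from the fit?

This protocol estimates unseen species where hardly any should remain. Under this prior in JAGS, that is when inclusion indicators mix worst, perhaps because one can change only while its species is assigned to no pond. R-hat for richness can exceed 1.5 or become infinite, a problem that sparse surveys, for all their wide and often inflated estimates, tend to avoid.

It may well happen here, but it cannot change the decision. Every observed species is included in every draw, so wherever a chain sticks, its total is at least 31. The ordinary summary is enough.

1. Fit the model with the usual settings.
2. Take the proportion of draws at or above 25, which must be one.
3. Report that the threshold is met, citing the vouchered list.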